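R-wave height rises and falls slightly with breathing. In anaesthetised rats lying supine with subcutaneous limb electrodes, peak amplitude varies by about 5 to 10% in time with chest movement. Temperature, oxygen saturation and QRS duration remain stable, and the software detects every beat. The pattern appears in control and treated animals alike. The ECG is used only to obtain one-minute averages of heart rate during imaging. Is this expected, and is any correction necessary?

Yes, this is expected, and no correction is needed. Breathing shifts the heart's position relative to the electrodes and changes the electrical conductivity of the chest, so R-wave height commonly varies by this much.

Heart rate depends on the timing of the beats, and your software is finding them all, so the one-minute averages are unaffected. Keep the detection threshold comfortably below the smallest R waves and carry on as you are.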